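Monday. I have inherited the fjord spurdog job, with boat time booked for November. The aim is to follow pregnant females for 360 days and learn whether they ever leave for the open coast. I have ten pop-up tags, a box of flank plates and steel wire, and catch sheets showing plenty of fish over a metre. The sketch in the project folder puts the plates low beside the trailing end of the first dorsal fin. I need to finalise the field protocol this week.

What will actually carry the load all year? In that sketch, it is only a thin band of muscle. Steel wire can inch through that, presumably pulled by the tag, so I could be losing tags by May or June and miss the summer entirely.

I will redraw the plates with their forward holes over the root of the first dorsal spine, so that one wire sits in cartilage. That needle goes straight across where the spine starts, and I should feel the resistance stiffen. The other follows in parallel through muscle, a hole spacing aft. Then I can feed the wires, secure the plates on silicone pads and set a short loop that keeps the tag off the fin.

I have no depth figure to rely on. Before November I need to open a metre-long carcass and find a path that misses both hard spine and vertebrae.

The case for this anchor rests on few animals, so I will budget for retrieving early tags and seeing whether the plates came with them. Silent tags go down as unknown.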